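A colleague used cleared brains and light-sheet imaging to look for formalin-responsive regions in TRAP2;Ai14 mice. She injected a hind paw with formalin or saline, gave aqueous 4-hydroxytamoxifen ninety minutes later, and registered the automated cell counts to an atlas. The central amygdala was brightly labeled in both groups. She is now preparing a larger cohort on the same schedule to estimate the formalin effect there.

The schedule needs attention before the sample size does. Holding a mouse and piercing its paw activates the central amygdala, and the resulting CreER is still available at ninety minutes. Both groups probably carry permanent labels from the procedure. Imaging the entire nucleus cannot distinguish those cells, and neither can subtracting the saline mean.

She should try a five-hour gap, such as paw injections at 8:30 and dosing at 13:30. By then the procedural response should have mostly passed while formalin activation carries on. Few delays have been examined, so she should verify this with each treatment at two and five hours and a group given 4-hydroxytamoxifen only. The right gap leaves saline near that group and formalin clearly higher, even if the images look sparser.

She can then compare mice by hemisphere and subdivision, dividing by primary visual cortex density provided treatment does not change it. Regions that respond only during acute pain may drop out of the late map and would need a separate, earlier cohort.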